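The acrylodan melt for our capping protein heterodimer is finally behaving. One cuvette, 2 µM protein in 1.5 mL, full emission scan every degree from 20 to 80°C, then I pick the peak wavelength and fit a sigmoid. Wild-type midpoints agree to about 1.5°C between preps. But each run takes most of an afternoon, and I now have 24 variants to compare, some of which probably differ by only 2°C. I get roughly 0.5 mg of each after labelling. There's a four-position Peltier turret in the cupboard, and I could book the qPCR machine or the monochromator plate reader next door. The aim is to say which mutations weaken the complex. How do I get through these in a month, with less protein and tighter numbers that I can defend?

I'd use the turret, since most qPCR machines can't excite acrylodan and most plate readers can't reach 80°C.

1. Run three variants plus wild type, rotating positions, at 0.5 µM in stoppered 500 µL cuvettes (about 16 µg each).
2. Ramp at 1°C per minute, checking temperature in the cuvettes. Excite at 390 nm and fit intensities on both sides of the peak together, with sloping baselines.
3. Collect triplicates on separate days, making 24 runs in under three weeks.
4. Confirm shifts near 2°C with independent preps, since they barely exceed your prep variation.

A lower midpoint alone doesn't establish weaker subunit association. Release can shift emission blue or red, so scan and melt the labelled subunit alone, if it's soluble. A step towards its spectrum, seen only in the complex, suggests release. Retest hits at 0.2 and 2 µM, since concentration dependence supports dissociation if the midpoint rises. If melting is irreversible, report apparent midpoints.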